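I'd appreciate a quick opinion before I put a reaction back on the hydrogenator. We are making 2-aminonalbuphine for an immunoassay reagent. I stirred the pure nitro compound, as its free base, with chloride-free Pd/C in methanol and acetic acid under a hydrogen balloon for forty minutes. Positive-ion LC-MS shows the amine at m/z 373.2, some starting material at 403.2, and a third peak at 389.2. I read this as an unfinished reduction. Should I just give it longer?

Yes, give it longer. A chlorinated amine at +34 Da is worth considering when a phenolic morphinan is hydrogenated with HCl or as its hydrochloride salt. Your free base, solvents and catalyst supply no chlorine, so that issue does not arise. The peak at +16 fits the hydroxylamine intermediate, and the remaining nitro compound supports your reading. Continue under the same conditions, sampling until 403.2 and 389.2 disappear and watching for over-reduction at +2. Then purge with nitrogen, filter through Celite without letting the catalyst dry, and purify as usual.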